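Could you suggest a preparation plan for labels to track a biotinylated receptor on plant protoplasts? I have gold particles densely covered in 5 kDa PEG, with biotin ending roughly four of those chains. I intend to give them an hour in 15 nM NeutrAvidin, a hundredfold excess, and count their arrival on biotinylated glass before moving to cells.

Switch the background to 3 kDa PEG while keeping biotin on 5 kDa. Equally long neighbours hide sparse biotin, slowing even streptavidin binding to roughly 10²–10³ M⁻¹s⁻¹, so your excess could leave most labels empty. That figure may differ for NeutrAvidin, so load at 15, 150 and 1,500 nM. Wash, equalise particle concentrations, and compare initial sticking rates on your glass after subtracting a blocked control. Take a batch from the plateau to your cells, provided that its rate is well below what diffusion could deliver.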